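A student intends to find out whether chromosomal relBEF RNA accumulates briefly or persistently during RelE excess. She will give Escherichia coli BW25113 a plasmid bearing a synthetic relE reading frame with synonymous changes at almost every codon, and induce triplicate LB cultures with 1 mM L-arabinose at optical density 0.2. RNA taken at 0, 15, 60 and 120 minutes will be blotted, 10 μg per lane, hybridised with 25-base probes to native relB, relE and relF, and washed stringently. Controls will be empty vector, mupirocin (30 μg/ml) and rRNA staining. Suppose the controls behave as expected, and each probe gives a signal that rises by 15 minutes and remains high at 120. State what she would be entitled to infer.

The first thing I would weigh is whether abundant plasmid RNA could masquerade as chromosomal RNA. It might be roughly tens to hundreds of times more plentiful, so the probes need good discrimination. A 25-base probe spans about eight codons, and recoding should introduce around seven or eight mismatches, spaced so that little continuous pairing remains. That lowers duplex melting temperature by tens of degrees, far more than a stringent wash tolerates. Moreover, the plasmid carries neither relB nor relF, so binding to recoded relE could not reasonably explain all three signals.

Next, could the stimulus run out, or an early burst merely linger? BW25113 lacks the araBAD catabolic genes, so it will not appreciably consume the 1 mM arabinose over two hours. Typical bacterial mRNAs have half-lives of a few minutes, against 105 minutes between her first and last induced samples. At a rough half-life of five minutes, that is about twenty halvings, and a brief pulse would disappear. A high late signal therefore requires continued synthesis or considerable stabilisation. Either counts as persistent accumulation, which is what she is asking about.

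Finally, RelE cleaves translated mRNA, and short probes can detect the fragments. Some cleavage is likely, but those fragments would still come from the chromosomal operon. Band sizes will show how much is full length.

With the controls behaving, she can infer that excess RelE causes chromosomal relBEF RNA to accumulate within 15 minutes and remain elevated through 120 minutes, relative to total RNA. The response is persistent over the period sampled. It fits relief of autorepression when RelE outnumbers RelB, although the blot alone does not separate increased transcription from slower decay or show that the RNA yields protein.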